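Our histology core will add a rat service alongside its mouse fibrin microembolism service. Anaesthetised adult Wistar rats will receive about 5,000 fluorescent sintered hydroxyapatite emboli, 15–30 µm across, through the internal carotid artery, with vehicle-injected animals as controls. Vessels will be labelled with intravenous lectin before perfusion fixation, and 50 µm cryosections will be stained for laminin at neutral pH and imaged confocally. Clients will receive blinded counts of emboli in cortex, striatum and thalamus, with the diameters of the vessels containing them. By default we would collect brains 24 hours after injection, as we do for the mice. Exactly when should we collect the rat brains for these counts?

Carrying over the 24-hour collection assumes that the emboli have lodged by then, that they remain present and inside vessels, and that those vessels can still be measured. Lodging is straightforward, since rigid particles of 15–30 µm are wider than capillaries and stop in small arterioles on their first pass.

Persistence is the assumption most likely to fail when a protocol changes species and material. Fibrin emboli can lyse, fragment and move downstream within hours, so their counts depend on timing and on the host's fibrinolysis. If the rat emboli cleared quickly, a 24-hour count would understate delivery and earlier collection would be necessary. Sintered hydroxyapatite, however, is not a substrate for plasmin and is practically insoluble at physiological pH. Even the mild acidity of ischaemic tissue should not remove dense ceramic particles in a day. The protocol includes no decalcification, and staining is at neutral pH, so processing should not dissolve them either.

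Insoluble particles can also leave the lumen when the endothelium envelops and expels them. From recollection of how inert microspheres behave, this takes mainly days to weeks at this size. It argues against a much later collection, but should have little effect at 24 hours, and an expelled particle would still be countable beside its vessel.

The remaining concern is that intravenous lectin may not reach an occluded segment. Laminin staining outlines the basement membrane regardless of perfusion, so the containing vessel remains identifiable. Local distension and oedema may influence its diameter, but the requested measurement is the vessel as it contains the embolus, and a fixed interval keeps that comparable between animals.

Nothing in the change of species or material creates an appreciable risk of losing counts over the first day. Collect the rat brains 24 hours after injection, as for the mice.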